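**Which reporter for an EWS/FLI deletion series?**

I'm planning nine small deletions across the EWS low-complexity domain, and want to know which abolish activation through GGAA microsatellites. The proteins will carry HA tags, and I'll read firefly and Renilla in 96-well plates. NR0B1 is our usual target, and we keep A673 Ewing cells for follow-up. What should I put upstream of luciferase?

**Best answer**

Think about whether one piece of the target can represent the whole. Assemblies offer contacts and shapes that their pieces lack, so pieces can give false negatives. Some HIV-neutralising antibodies are poorly captured by a single envelope subunit, possibly because they prefer the complete envelope or different sugars.

A bare GGAA repeat would be your single subunit, and could make a tolerated deletion look fatal. A tyrosine-substitution mutant can be almost inactive on that repeat while matching wild type on the native promoter, perhaps thanks to neighbouring factors. For deletions this is only a suspicion, which paired reporters will test.

Make one with roughly 1.6 kb of NR0B1 promoter, including the repeat and start site, and another with the same repeat before a basal promoter. Run all nine on both, with wild type, empty vector and a whole-domain deletion, at similar protein levels. Don't call anything dead on the repeat alone. Then deplete and rescue in A673, measuring many genes, because activity there may be partial.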